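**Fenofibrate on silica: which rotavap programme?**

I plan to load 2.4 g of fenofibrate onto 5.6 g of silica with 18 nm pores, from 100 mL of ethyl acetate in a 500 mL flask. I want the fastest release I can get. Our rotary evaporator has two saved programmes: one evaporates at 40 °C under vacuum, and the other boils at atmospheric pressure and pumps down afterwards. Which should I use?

**Best answer**

Both will dry the powder, but your solvent is also delivering a solute into a porous solid, and the programmes leave it different amounts of time to do so.

As a solution shrinks, its solute can either adsorb on the carrier or crystallize. Cool liquid usually holds less, so it saturates earlier, and crystals probably form from material that hasn't yet reached the pore walls. Hot liquid postpones that point.

Here the solute is fenofibrate, and whatever crystallizes will be slow to dissolve again. The first programme tends to leave some crystals and gives markedly slower release, with a gap of around 25 percentage points. You could easily blame the silica, or decide that 30% drug is too much.

Take the second programme. Dissolve the drug, add the silica, and rotate at about 50 rpm with the system vented and the bath hot enough to boil ethyl acetate at 77 °C. Continue until you see no liquid, which takes up to about half an hour. Only then go below 10 mbar for 30 minutes, and check residual solvent. Don't compromise by running a hot bath with the pump on, because pressure sets the boiling temperature and the liquid will stay cool.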